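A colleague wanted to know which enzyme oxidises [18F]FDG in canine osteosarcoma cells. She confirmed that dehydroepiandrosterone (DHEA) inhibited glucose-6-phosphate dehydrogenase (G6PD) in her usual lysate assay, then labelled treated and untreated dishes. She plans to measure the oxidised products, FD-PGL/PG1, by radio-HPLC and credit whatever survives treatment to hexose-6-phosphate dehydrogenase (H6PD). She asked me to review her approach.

Her inhibition check used glucose-6-phosphate, which cannot predict even which way FDG oxidation will move. DHEA and the more specific G6PDi-1 can raise FD-PGL/PG1 and uptake, even where G6PD knockdown lowers those products and H6PD knockdown hardly matters. Surviving signal therefore need not belong to H6PD.

She should repeat the assay using FDG-6-phosphate, with and without DHEA. She should then knock down each enzyme separately, confirm depletion by immunoblot, and label the intact cells, crediting an enzyme only if its loss shrinks the peak. Laboratories disagree, so her canine cells need their own test.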